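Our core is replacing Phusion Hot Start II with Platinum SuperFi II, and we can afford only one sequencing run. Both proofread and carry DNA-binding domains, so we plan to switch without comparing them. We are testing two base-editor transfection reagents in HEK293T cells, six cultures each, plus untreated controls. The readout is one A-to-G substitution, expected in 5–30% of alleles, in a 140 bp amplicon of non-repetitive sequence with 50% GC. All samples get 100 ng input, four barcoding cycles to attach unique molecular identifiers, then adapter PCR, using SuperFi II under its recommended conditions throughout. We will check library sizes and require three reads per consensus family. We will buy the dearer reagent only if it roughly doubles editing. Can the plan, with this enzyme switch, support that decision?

A true doubling would appear as, for example, 10% edited consensus families with one reagent and 20% with the other. The question is whether the new polymerase could create or conceal that difference.

Misincorporation is the first candidate. Errors made during barcoding can survive consensus calling, but even a pessimistic rate of one per 100,000 bases per cycle gives about 0.004% at the target after four cycles. That is roughly a thousandfold below the lowest expected signal, and untreated controls will show the actual background.

Allelic bias is next. The templates differ by one base in a short, non-repetitive amplicon of balanced composition, leaving little scope for unequal amplification. Molecular identifiers largely remove bias from the later PCR. Both arms also receive the same enzyme, so a small residual preference would barely alter their ratio, and no comparison with Phusion data is required.

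Sampling could matter if barcoding were less efficient. However, 100 ng contains about 30,000 haploid genome equivalents. Recovering only 1,000 independent molecules would still measure 10% editing with a standard error near one percentage point per culture. Four barcoding cycles can give one original molecule several identifiers, which overstates the molecule count, but this affects both alleles alike. The comparison rests on six cultures per reagent, whose spread includes that noise.

Finally, the single run must yield usable families. Even several hundred thousand identifiers per sample would need only a few million reads for most to reach three, and the decision needs just a fraction of them. Failed amplification or dominant primer dimers would appear in the size check before sequencing.

None of these effects plausibly creates or hides a twofold difference. The plan supports the purchasing decision and should go ahead with SuperFi II, without an enzyme comparison.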